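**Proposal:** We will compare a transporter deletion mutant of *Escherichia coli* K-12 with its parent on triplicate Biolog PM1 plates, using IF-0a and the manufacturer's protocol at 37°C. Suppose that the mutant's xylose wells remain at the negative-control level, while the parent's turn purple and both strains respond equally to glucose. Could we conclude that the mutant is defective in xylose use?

**Review:** This inference rests on missing signal in a stock medium. Such absences mislead when the medium itself inhibits the organism or cannot meet its other needs. That is the reported difficulty with *Photorhabdus*, whose respiration is inhibited in IF-0a and whose tested strains cannot use inorganic nitrogen.

Your organism, though, is *E. coli* K-12, for which this protocol is well established and ammonium is a good nitrogen source. The supposed glucose response would also show that the mutant respires under these conditions.

The conclusion would therefore be sound. Keep IF-0a and the standard inoculum, score each curve against its plate's negative control, and report a defect in respiration on xylose if the replicates agree.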